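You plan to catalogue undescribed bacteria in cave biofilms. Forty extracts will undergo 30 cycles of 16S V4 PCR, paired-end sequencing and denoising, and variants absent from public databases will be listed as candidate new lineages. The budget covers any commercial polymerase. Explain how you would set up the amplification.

Model answer: The catalogue counts anything unfamiliar as a discovery, so every process that invents sequences matters. A tool's accuracy rating usually covers only one such process, and choosing by it leaves the others uncontrolled.

Here the rating is fidelity, which describes wrong bases. Denoising removes most of those. Chimeras, formed when unfinished products prime on related templates, often escape detection and would be listed as new lineages.

Fidelity does not predict chimera formation. On limited evidence, Q5 gives about 8% chimeric reads at 30 cycles and AccuPrime about 1%, although Q5 makes half as many base errors. I would shortlist AccuPrime and KAPA HiFi, then amplify a mock community and a few cave extracts at 30 cycles and fewer. After scoring mock chimeras against the known sequences, I would choose on chimeras, denoised errors and yield, using the fewest cycles that give enough product.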